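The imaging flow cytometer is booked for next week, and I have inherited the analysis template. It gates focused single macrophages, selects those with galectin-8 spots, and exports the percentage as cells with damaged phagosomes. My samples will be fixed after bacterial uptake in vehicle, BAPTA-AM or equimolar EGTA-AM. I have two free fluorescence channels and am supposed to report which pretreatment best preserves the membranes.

That spot gate assumes galectin-8 reaches damaged membranes equally well in every tube. Its recruitment can depend on a local Ca²⁺ leak, which fast BAPTA can intercept while slower EGTA may not. BAPTA-AM could win my ranking simply by hiding the damage, however many events I collect.

I will use the free channels for a phagosome marker and galectin-3, whose recruitment withstands chelation. The essential change is to remove the galectin-8 gate and build an independent galectin-3 spot mask on all focused single cells. After choosing a time that gives a clear, unsaturated vehicle signal, I will calculate mean galectin-3-positive compartments per cell with bacteria minus the mean without them. I will compare pretreatments within each independent experiment. Galectin-8 gets its own column as a recruitment response.

Galectin-3 mostly reports extensive rupture, so claims about small lesions or protection will need a preloaded dextran release assay. The calcium dependence rests on limited immunostaining evidence, and I can check it here by looking for a shift towards galectin-3-only compartments with BAPTA-AM.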